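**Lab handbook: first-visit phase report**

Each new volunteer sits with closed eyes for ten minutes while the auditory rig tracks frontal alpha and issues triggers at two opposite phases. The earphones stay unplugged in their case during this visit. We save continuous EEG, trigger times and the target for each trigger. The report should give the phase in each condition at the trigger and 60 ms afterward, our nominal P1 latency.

Use ordinary zero-phase filtering and a Hilbert transform for this report.

That pipeline can mislead when a sound follows the trigger. The filter draws on future samples, so a large evoked response can leak backward and make opposite conditions look nearly aligned at P1, even with correct onset phases. At this visit the earphones are unplugged. With no sound, there is no evoked response to leak, and no reason to accept the lag of a causal estimate.

1. **Find the volunteer's alpha frequency, f.** Remove the 1/f trend from the spectrum before picking the peak, because the sloping background can shift it.
2. **Mark movement and electrode artifacts.** Drop triggers close to them or to either end of the file, since filtering spreads such disturbances in time.
3. **Filter the continuous trace forward and backward from 0.75f to 1.25f.** The two passes cancel the phase delay, and filtering before cutting epochs avoids creating extra edges.
4. **Apply the Hilbert transform.** Read the analytic signal's angle at each trigger and 60 ms later. Keep peaks at 0° so that measurements and targets share a convention.
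5. **Score targeting at the trigger.** For each condition, average exp(i × (measured − target)) with angles in radians. The result's angle gives bias and its length gives consistency. An arithmetic mean would mishandle angles that wrap around.
6. **Give each condition's circular mean at 60 ms.** Both should have advanced by about 360° × f × 0.060, or 216° at 10 Hz, and should remain roughly opposite. If they do not, inspect the event timing and alpha strength, because weak alpha has a poorly defined phase.
7. **File the results with the filter settings and trigger counts.** This lets a colleague reproduce the report.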